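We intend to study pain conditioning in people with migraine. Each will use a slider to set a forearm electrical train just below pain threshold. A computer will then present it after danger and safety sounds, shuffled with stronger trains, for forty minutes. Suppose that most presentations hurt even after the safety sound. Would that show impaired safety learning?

Your benchmark is collected while people steer the stimulus, and your outcome while they merely receive it. Steering and knowing what comes next probably reduce pain, and stronger stimuli may sensitize. The slider could thus give a current that hurts whatever the sound, and you would blame migraine for the calibration.

In healthy volunteers stimulated on the back, a self-set current can hurt on about 70% of safe-cue trials despite a below-threshold target and fewer pulses. Recalibrating doesn't abolish this. It may differ in patients, so pilot your shuffled sequence and reduce the test stimulus until about half of presentations hurt across sounds. Then measure each person's danger-minus-safety difference at one current. To claim impairment, you need that difference to be smaller than in controls piloted the same way.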